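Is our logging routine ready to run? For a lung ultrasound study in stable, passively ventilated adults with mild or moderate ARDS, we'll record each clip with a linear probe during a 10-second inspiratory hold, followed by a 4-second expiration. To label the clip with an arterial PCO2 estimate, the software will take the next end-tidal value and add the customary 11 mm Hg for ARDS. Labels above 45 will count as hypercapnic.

Consider where that offset comes from. It describes continuous cycling, and you are applying it straight after a standstill. If an offset partly compensates for a process being cut short, then letting the process run and also adding the offset corrects the same error twice.

Your ultrasound hold supplies the first correction, probably by giving alveolar gas time to mix and move towards venous PCO2. The software supplies the second. Labels would average 12–13 mm Hg too high, so a patient at 40 would typically be filed as hypercapnic.

One change is needed before you start, because the usual gap isn't a fixed dead-space dilution that carries over to this breath. Your hold and long expiration eliminate essentially the whole mean gap, even in non-severe ARDS, leaving the reading 1–2 mm Hg above arterial with a standard deviation of roughly 3. Delete the addition and log the value at the end of the first exhalation. Treat readings over 48 as suggesting hypercapnia, though lower ones don't exclude it. These figures rest on few patients, so check some labels against blood drawn just before the hold.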